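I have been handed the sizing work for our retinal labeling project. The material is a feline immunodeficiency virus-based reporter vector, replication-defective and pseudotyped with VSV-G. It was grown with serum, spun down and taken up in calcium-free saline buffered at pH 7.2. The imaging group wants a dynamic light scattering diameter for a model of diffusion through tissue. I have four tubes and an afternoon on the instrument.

Light scattering sizes whatever moves as a unit, and for VSV-G lentiviral vectors short of serum protein, that unit can be a cluster. I should therefore be ready for 400-500 nm, although one virion measures only 100-150 nm. Neutral pH and the absence of calcium will not protect me.

The stickiness seems to involve envelope glycans, though that is uncertain, and the sizes come from one laboratory. I cannot assume my feline vector behaves identically, so I need a test.

I will first read unfiltered vector and processed mock at the same settings. Then I will make undiluted and tenfold-diluted aliquots, each with and without 10% serum, keeping pH under 7.4. If I have clusters, the large peak should shrink most in the diluted aliquot with serum, where each virion has the most protein available.

Serum could merely mask that peak, so I will check that the treated signal passes a 0.2 µm filter and exceeds a serum blank. I will give the modelers both sizes, with the conditions for each.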